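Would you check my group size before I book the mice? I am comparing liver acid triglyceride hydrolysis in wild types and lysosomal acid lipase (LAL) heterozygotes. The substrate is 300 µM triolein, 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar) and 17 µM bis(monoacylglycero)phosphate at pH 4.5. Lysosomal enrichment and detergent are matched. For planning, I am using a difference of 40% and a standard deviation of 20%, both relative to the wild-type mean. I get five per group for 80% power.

Your substrate contains phosphatidylinositol and bis(monoacylglycero)phosphate, which means the ordinary calculation applies. Trouble arises when triolein is emulsified with phosphatidylcholine alone. LAL is then weakly activated, and other liver acid lipases can hide a deficiency regardless of how many animals are used. Your two negatively charged lipids supply what LAL needs, so there is no reason to reformulate.

For a two-sided comparison at the 5% level with 80% power, use approximately n = 16(SD/Δ)² + 1. Your standard deviation is half the difference you want to detect, giving 16 × 0.25 + 1, or five mice per genotype. Your arithmetic is right. A sixth would be reasonable if you sometimes lose a preparation.

Use littermates matched for age and sex, and process both genotypes together. Average technical replicates so that each mouse contributes one value. Then compare the groups with a two-sample t test and report the difference in absolute units with its confidence interval. You can go ahead and book the animals.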